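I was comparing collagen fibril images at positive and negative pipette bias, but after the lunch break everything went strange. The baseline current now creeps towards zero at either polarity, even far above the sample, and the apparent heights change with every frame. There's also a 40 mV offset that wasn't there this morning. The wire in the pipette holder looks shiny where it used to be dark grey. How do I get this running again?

Your pipette electrode has almost certainly lost its silver chloride coating, which was the dark grey layer. Bare silver can't sustain a stable current in both directions, so it polarises, giving the decay, offset and wandering heights. Prolonged current in one direction can strip the coating, as can scraping during pipette changes.

Remove the wire, clean it with fine abrasive paper, rinse, and stand the working end in household bleach for 15 to 30 minutes until evenly dark. Alternatively, make it the anode in 0.1 M KCl or HCl at about 1 mA/cm² for a similar time. Rinse well, or simply swap in a spare. Rechloride the bath electrode too if it looks patchy.

Fit a freshly filled pipette and use fresh buffer, since the bath may have evaporated over lunch. With the same chloride solution on both sides, expect an offset within a few millivolts and a steady current for several minutes at each polarity. If it still drifts, check for bubbles, poor wire immersion and salt deposits in the holder, then test the amplifier with a model cell.

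Discard the afternoon's heights and repeat both polarities on one fibril, alternating the order and rechecking the zero between pairs. In future, leave the bias at zero during breaks, and fire polish the back of each capillary so it doesn't scrape the wire.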